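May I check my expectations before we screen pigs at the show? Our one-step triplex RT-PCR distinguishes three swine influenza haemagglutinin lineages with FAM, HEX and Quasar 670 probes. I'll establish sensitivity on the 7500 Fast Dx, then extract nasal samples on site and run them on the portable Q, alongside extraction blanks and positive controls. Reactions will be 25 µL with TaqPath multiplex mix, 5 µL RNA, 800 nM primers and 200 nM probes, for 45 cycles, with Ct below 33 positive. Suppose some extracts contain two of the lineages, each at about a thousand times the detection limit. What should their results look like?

A thousandfold excess of template corresponds to about ten cycles at near-ideal efficiency. If the detection limit lies near the Ct 33 cutoff, each lineage should therefore appear at roughly Ct 23.

The portable Q differs from the 7500 in heating, optics and threshold setting, so Ct values may not transfer exactly. A shift of roughly one or two cycles is plausible and could reclassify borderline samples. Losing these targets would take about ten cycles, a gross failure that positive controls for each lineage would reveal. The three dyes are also well enough separated that bleed-through should not resemble a full amplification curve. The mix should be the version without Mustang Purple reference dye, which shares the Quasar 670 channel.

Competition between the two amplifications is another possibility. It matters chiefly when one target greatly outnumbers the other and consumes shared reagents first. Here the targets are similarly abundant, each has its own probe, and both should cross threshold before reagents become limiting. Slightly lower plateaus or a small delay would leave the calls unchanged.

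These extracts should be clearly positive for both lineages, with two sigmoidal curves at roughly Ct 23 to 26 and no amplification in the third channel. With clean blanks and working positive controls, they should be reported as containing both haemagglutinin lineages.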